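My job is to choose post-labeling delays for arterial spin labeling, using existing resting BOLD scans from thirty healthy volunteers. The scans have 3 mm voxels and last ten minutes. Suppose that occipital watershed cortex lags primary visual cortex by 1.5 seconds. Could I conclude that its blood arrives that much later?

I would be treating the time of a reaction as the time of a delivery. Wherever reacting takes a variable while, a slow site looks like a distant one.

BOLD lag includes each region's vascular reaction, which varies by seconds, whereas healthy arterial arrival differs by only about half a second. I would probably overestimate transit and wait too long, losing label signal.

So I could only call the lag most likely a difference in local hemodynamic response timing. Synchronous triggers can give similar patterns, as can individual network signals, so global regression wouldn't be expected to remove it. Since other labs' findings are mixed, I'll check a few volunteers with a wide-field checkerboard, 6 seconds on and 24 off. If response timing dominates, the same voxels should be late again. Arrival and response probably covary, so I'll take the actual settings from a multi-delay labeling pilot.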